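A biochemist would naturally assume that if a protein attached to DNA reduces unwinding, it blocks the unwinding enzyme's path. Yet the enzyme must first load, and the protein probably hinders that instead: adding it after loading can abolish the inhibition. When a signal needs two successes, failure at one is easily blamed on the other.

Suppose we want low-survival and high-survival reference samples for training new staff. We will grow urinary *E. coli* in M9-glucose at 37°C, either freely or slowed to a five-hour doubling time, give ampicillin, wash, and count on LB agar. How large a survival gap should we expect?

This count also rests on two successes, so anything achieving only the first goes unrecorded.

| Part | Enzyme assay | Survivor count |
|---|---|---|
| Wanted | Passing the obstacle | Surviving the drug |
| Also required | Loading | Recovering on rich agar |
| False reading | Blocked | Dead |

The analogy cannot say which culture suffers. In this system, plates can undercount fast-culture survivors about fiftyfold, probably because of wall damage, while barely affecting slowed cultures. A severalfold gap may thus look like hundreds-fold, although the size may vary by strain.

Reordering steps is no remedy here, so change the recovery conditions. Assign reference values by most probable number: make at least three tenfold dilution series in each culture's own drug-free medium, incubate until no new wells turn turbid, and consult an MPN table. Divide by pretreatment counts made likewise. Let trainees use plates only for conditions where both methods agree.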